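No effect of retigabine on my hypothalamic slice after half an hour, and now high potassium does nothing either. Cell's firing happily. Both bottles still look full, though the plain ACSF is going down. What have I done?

You're almost certainly still perfusing plain ACSF, since that's the only bottle going down. Neither treatment has reached the slice.

Check for an unswitched valve, a closed clamp, or the pump intake sitting in the wrong bottle. If those look right, the treatment lines may be airlocked, so prime them to waste with a syringe, keeping ACSF running to the cell.

Then select retigabine, close the ACSF line, mark the bottle's level and confirm that it falls. Time the application from its arrival in the bath, and save high potassium for last, since it could cost you the recording. If the cell is still stable, you've just collected a very thorough baseline.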